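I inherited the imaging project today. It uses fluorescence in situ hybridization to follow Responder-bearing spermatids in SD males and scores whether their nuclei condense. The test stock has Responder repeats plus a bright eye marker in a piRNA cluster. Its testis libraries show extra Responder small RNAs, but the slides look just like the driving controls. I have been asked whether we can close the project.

I should cut out the marker and repeat the imaging before deciding. Its strong promoter could leave the RNAs plentiful but useless, so those libraries cannot reassure me. I'll use Cre or editing, confirm by PCR that the repeats survived, and image matched parental, marked, and excised males together. There is little evidence on how often markers interfere, and this will check ours. I also want support from boosting the native array's RNAs. Before crediting a Kipferl mutant, I need replicated sequencing showing that those small RNAs actually rise in testes of the genotype I'm imaging.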